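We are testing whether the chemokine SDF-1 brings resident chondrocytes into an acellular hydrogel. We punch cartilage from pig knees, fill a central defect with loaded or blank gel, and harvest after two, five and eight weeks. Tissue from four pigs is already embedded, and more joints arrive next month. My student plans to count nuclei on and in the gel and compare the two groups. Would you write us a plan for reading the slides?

Have your student score the cartilage surface in every section used for counting. Over weeks in culture, cartilage can lose its thin outer layer, the lamina splendens, and the loosened matrix appears to let cells escape onto the implant. Whichever group deteriorates faster may then look better at recruitment.

1. Fix some of next month's explants immediately to show preparation damage. Cut all blocks vertically through gel and articular surface, and code the slides.

2. Grade the entire surface as 0 if smooth, 1 if the lamina splendens is lost, 2 if moderately eroded, or 3 if completely lost. Strong proteoglycan or collagen II staining can persist through delamination, so it cannot replace grading.

3. Score cells on the gel as 0 for none, 1 for one to four, 2 for five to nineteen, or 3 for a confluent layer. Retain raw counts for cases in between, and note outgrowth over the cartilage.

4. Tally interior cells separately. Chondrocytes measure about 10–20 µm, so much smaller pores will probably keep both gels empty.

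5. Reduce each explant to one summary, and plot erosion and colonization by treatment and week. Compare counts at similar grades and times. Also give the unadjusted comparison, since treatment may change erosion. If grades hardly overlap, attraction and release cannot be separated.

6. Look for delamination and emerging cells by scanning electron microscopy. Stain for collagen I before claiming repair, because emigrated cells can turn fibroblast-like.

If loaded gels carry more cells with equal or less erosion, recruitment is better supported, although proliferation could contribute. More cells with worse erosion points to release. Fewer cells with smoother cartilage suggests protection and leaves attraction possible.

The link is only an association, reports from different labs are mixed, and grade matching is unvalidated. Check the relationship across your pigs before relying on it.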